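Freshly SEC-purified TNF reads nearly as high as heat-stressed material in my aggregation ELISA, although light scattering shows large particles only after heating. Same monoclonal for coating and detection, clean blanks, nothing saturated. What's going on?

Your ELISA is most likely detecting native TNF, which is a homotrimer. Using the same monoclonal on both sides only excludes species with a single epitope. A trimer has three, so it can be captured through one subunit and detected through another. Your SEC peak is therefore a legitimate positive, and the light scattering is probably right. Heating need not add much signal, because it can bury or destroy epitopes while gathering many trimers into fewer particles.

The quickest check is to run fresh and stressed material over SEC and assay the fractions. Signal following the native peak, about 51 kDa for soluble TNF although it can elute as somewhat smaller, confirms trimer detection. If the fresh sample's signal instead sits near the void, you have trace aggregates forming after purification, and should assay straight off the column using low-binding tubes and carrier protein. That is much less likely given your scattering result.

Adjusting blocking or antibody concentrations won't make this format aggregate-specific. To keep an ELISA, I'd screen for an antibody that binds stressed TNF but not the native trimer, starting with clones that work on Western blots, and use it for capture. Screen with TNF in solution, because coating it directly on plastic can partly unfold it. Another option is an antibody known to bind only once per trimer, used on both sides. Either way, use fresh trimer as the negative, and spike in 0.1, 1 and 10% stressed material at constant total TNF to establish sensitivity. Include agitated and freeze-thawed samples, since their aggregates may expose different epitopes.

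If you only need to measure aggregation in purified protein, I'd skip the redevelopment and use SEC, ideally with multi-angle light scattering, alongside DLS for the larger particles. Track total peak recovery, because large aggregates can be lost on the filter or column and leave a deceptively clean trace. Avoid adding denaturant to break up the trimer, since it can also change the aggregates you want to measure.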